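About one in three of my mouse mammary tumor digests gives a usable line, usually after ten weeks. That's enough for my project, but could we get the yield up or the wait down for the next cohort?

Probably, though one in three at ten weeks is respectable. I'd keep your protocol and try these on half of each of a few tumors:

1. Digest fresh, non-necrotic tissue only to small clusters, which survive better than single cells.
2. Enrich those clusters with three or four brief spins, leaving most fibroblasts in the supernatant.
3. Plate densely on collagen in DMEM/F12 with 2% serum, 5 µg/mL insulin, 10 ng/mL EGF and 5 to 10 µM Y-27632. This is my best bet for saving time.
4. Remove returning fibroblasts with brief trypsinization, and split only 1:2 early on.

Compare epithelial outgrowth at four weeks. Freeze spare fragments in 10% DMSO in serum so that you can retry failures as Matrigel organoids. If Met amplification is plausible, as in recurrences after oncogene withdrawal, compare plating with and without 250 ng/mL HGF, since some amplified tumors, though not all, still need this ligand.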